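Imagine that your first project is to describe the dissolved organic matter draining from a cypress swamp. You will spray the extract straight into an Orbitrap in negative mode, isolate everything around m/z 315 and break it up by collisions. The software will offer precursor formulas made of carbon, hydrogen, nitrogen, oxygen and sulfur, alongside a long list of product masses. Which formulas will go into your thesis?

Your instinct will be to accept only the losses each formula allows. But then how could a loss ever disagree? In material like this, some precursors match losses containing phosphorus, chlorine or fluorine, and CHOS assignments are particularly prone to it. The evidence is thin, and we don't know how often it happens. To find out in your sample, match first and filter afterward.

Begin by recalibrating on dependable losses, such as carbon dioxide and water. Keep the peaks that have no formula.

Next, take every product m/z away from every precursor m/z in the window. Compare the answers with thousands of losses from negative-mode reference spectra, allowing ±0.0002 daltons. That list must include phosphorus, chlorine and fluorine, because everything else depends on it.

Now set the matched elements beside each formula, starting with abundant ions that fragment well. Mostly they will agree. Expect sulfur losses to dominate for CHOS and nitrogen losses for CHNO, but the proportions vary greatly, so don't reject a formula just for a low one.

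Then look at precursors that barely break. They should have few matches or none. That argues against coincidence on a grand scale, though it guarantees no individual match.

Suppose one formula keeps being contradicted. Perhaps another ion is hiding under the peak, perhaps the assignment is wrong, or perhaps it is chance. The question is open. Try reassigning with the three extra elements, and try higher resolution. For chlorine, seek the chlorine-37 isotopologue with enough resolution to separate it from sulfur-34. A sulfur-34 peak supports sulfur without ruling out other ions.

So what do you write? With agreement, keep the formula but make no claim of purity. With few matches, as weak ions tend to give, call the check inconclusive. With recurring contradictions, write "uncertain", and obtain independent confirmation before announcing a new element.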